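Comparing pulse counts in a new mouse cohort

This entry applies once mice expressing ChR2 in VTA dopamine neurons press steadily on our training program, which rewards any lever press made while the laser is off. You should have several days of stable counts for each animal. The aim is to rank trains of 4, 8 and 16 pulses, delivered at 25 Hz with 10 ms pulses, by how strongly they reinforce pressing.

1. Add a 1 s lockout from train offset. The training program lets even modest trains sustain near-maximal pressing, whereas a brief gap exposes weaker ones.
2. Switch off cues, because they can maintain pressing themselves.
3. Run one pulse count per session through 10-minute blocks at 0, 1, 3, 10 and 0 s. This brackets the useful wait and checks fatigue.
4. Record unrewarded presses during trains and lockouts separately, since longer trains leave more time for pressing during stimulation.
5. Test the within-subject pulse count by lockout interaction on square-rooted presses from minutes five to ten. Earlier rates are still adjusting, and trains earned are capped by the schedule.
6. Increase the lockout slightly if all trains stay near baseline, and reduce it if all approach extinction. Verify this for each cohort, because evidence is limited and labs report different tolerances. Waits of 3 s can suppress mice, yet rats can work through 20 s.
7. Pilot random ratios of 5–10 as well. They can separate frequencies in rats, although their value for pulse counts is unknown. At 15 presses per train, mice may give up.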